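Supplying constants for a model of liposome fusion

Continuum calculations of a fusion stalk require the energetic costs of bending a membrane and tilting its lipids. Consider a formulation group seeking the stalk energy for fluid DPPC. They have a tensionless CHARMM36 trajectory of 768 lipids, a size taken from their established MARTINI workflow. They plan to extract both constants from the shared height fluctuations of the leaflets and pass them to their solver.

This trajectory cannot determine the constants by that route. Leaflets fluctuate as one sheet only below a decoupling wavevector qd, which must be fitted along with the bending modulus κ and tilt modulus κθ. At least four distinct wavevector magnitudes are therefore needed below 0.9qd.

The box is about 15.6 nm wide, so its lowest magnitudes are 0.40, 0.57, 0.81 and 0.90 nm⁻¹. All four qualify in MARTINI, where qd is near 1.1 nm⁻¹. Only two qualify in CHARMM36, where it is near 0.82, and further sampling cannot change that count.

The group should simulate about 2,000 lipids, giving a side L of 25 nm and five usable magnitudes, and plan on microsecond sampling for the slow modes. The cross-spectrum C of the two phosphorus surfaces is then fitted to

L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Because the size guidance is thinly tested, they should confirm the count using the fitted qd. Finally, κθ and qd partly compensate for each other in DPPC, so the solver should be run with moduli from several fitting ranges and the spread in stalk energy reported.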